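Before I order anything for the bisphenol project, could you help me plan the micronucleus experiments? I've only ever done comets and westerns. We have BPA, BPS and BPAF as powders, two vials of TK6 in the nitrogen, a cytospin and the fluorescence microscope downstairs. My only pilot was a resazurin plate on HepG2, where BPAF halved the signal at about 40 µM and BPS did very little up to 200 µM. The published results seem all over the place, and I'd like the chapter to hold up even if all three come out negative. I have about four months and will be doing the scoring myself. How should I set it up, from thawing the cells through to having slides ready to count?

I'd follow OECD 487 without cytochalasin B, since TK6 divide reliably.

1. Spend month one banking cells, checking mycoplasma and doubling time, and practising on controls. Use RPMI with 10% serum, staying below a million cells/mL.
2. Range-find each schedule in TK6, aiming for 50 to 60% cytotoxicity by relative population doubling, otherwise stopping at precipitation or the guideline limit.
3. Treat duplicates at five closely spaced doses, since bisphenols can have narrow active windows. Use 3 hours with and without S9, plus continuous exposure without, harvesting at 1.5 to 2 cycles.
4. Include 0.5% DMSO, mitomycin C, vinblastine and cyclophosphamide (with S9).
5. Cytospin, methanol-fix, code and stain with acridine orange. Score 2,000 cells per dose, then repeat independently.

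Bank slides after another 24 hours' recovery to check for delayed responses. Before calling a compound negative, also run 48 hours' exposure without S9, plus about 23 hours' recovery. A day's exposure can miss oestradiol in TK6 even with recovery, possibly because it slows cycling. That's unproven for bisphenols, so present this arm as a precaution beyond the guideline.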